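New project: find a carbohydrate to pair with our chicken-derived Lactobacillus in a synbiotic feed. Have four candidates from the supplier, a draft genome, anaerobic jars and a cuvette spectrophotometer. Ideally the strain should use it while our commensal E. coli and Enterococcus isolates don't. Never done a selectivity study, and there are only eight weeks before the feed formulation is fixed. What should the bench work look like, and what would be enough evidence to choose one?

I'd screen all four in tube cultures, measuring growth and pH, then test the best one or two in mixed culture. First ask the supplier for the free sugar content of each, since contaminating glucose, fructose or lactose can make a selective carbohydrate look unselective. A dbCAN search of your genome will suggest favourites, but don't exclude anything on it.

Spend two weeks establishing the medium. Make MRS from components without glucose or meat extract, adjusted to pH 6.5, and check that every organism grows well with glucose and poorly without it. Acetate and citrate can inhibit E. coli, so omit them if it struggles. Add filter-sterilised carbohydrates at 1%.

In weeks three to five, test your strain and ideally three isolates each of E. coli and Enterococcus. Include glucose, no sugar, uninoculated blanks for each substrate, and a control matching its free sugar content. Inoculate washed cells at OD600 0.02 and incubate anaerobically at 37 to 41 °C, using duplicate tubes on three separate days. Read OD and pH at 24 and 48 hours, with a separate jar for each time point, diluting samples above OD 0.6. For cloudy substrates, use pH and plate counts.

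Use weeks six and seven to grow the three organisms together from about a million CFU/mL each, with and without the candidate. Count at 0 and 24 hours on Rogosa, MacConkey and Slanetz and Bartley agars, after checking that each distinguishes your isolates. This catches competitors feeding on sugars your strain releases. Alongside, retest the E. coli and Enterococcus on your finalists in a second base, such as yeast-Casitone medium, with the same controls, and check by thin-layer chromatography that the carbohydrate stays intact. A single medium may hide oligosaccharide use even when glucose growth is good. Keep week eight for repeats.

I'd choose a candidate that consistently gives your strain at least half its glucose growth after background subtraction, leaves the others near their free sugar controls in both media, and shifts the mixed culture about tenfold in its favour. Those are working thresholds, and benefit in birds will need a feeding trial. Enterococcus is the likeliest spoiler, so if nothing is fully selective, take the best mixed culture result, with cost and pelleting stability breaking ties.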